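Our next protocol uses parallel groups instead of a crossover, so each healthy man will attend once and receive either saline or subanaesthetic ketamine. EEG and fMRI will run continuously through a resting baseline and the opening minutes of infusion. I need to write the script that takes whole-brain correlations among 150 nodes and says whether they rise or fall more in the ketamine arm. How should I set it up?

A quick script with tissue regression alone would have me announcing increased connectivity when that direction hangs on my cleaning. In men starting ketamine under EEG/fMRI, tissue or physiological regression gives mostly increases from baseline. Taking out noise components from independent component analysis (ICA) gives many more changes, mostly decreases. It is the overall balance that reverses, so I needn't expect each edge to flip.

My ketamine arm contains exactly that contrast. Saline accounts for time in the scanner, but it can't subtract anything that only the drug causes. Ketamine probably adds movement or physiological artefacts that ICA reduces, although ICA may discard real neural signal with them.

So the script needs three branches, applied identically to both arms.

First, I'll fix what they share: 24 motion terms, a 0.01 Hz high-pass filter, the nodes and the significance threshold. Branch A gets my usual tissue regressors. Branch B gets those plus the time courses that FIX labels as noise. For branch C, I'll phase-randomise each of B's extra regressors, repeating until its correlation with the original falls below 0.1, and use these instead. That gives me the same number of regressors with different content.

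In every branch I'll calculate Pearson correlations for each period, Fisher-transform them and subtract baseline from infusion. Then I'll count significant positive and negative edges, first within the ketamine arm and then for the difference between arms, to see whether the dependence reaches my main outcome.

If A, B and C agree, I can report their direction. If B and C move together away from A, I'll suspect nonspecific signal loss. If B moves alone, what those components contain is what matters.

I don't know how much noise our dosing will cause, so in case of disagreement I'll start with B as the working analysis, tabulate all three, and say in the abstract that the direction depends on the clean-up.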